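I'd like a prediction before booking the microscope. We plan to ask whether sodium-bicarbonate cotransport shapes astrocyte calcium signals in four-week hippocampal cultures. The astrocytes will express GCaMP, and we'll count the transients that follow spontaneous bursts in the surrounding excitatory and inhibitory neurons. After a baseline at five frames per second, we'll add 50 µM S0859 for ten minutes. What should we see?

Your signal lies several steps downstream of the drug's target, with other inputs along the way. Whenever a treatment moves two inputs together, the outcome can't tell you which mattered. Petals repeatedly given iodide to remove hydrogen peroxide also show more superoxide signal, for reasons unknown, so their altered cells can't be blamed on peroxide loss alone.

Your other input is the neurons' activity. I'd expect stronger bursts, and probably larger or more frequent astrocyte transients, which you could easily misread as evidence that transport normally damps glial calcium.

The reason is a particular property of S0859. At 50 µM it can silence postsynaptic GABA-A responses within minutes while excitation through glutamate continues. Showing acidification wouldn't exclude this, since both actions may occur together.

Puff 30 µM isoguvacine onto neurons in tetrodotoxin before and during your ten-minute exposure, and measure conductance. If it falls, titrate gabazine to an equal block and image the astrocytes again. Similar transients would mean that disinhibition could account for your result. Then knock down the transporter, and implicate it only if the calcium change recurs with GABA-A conductance intact.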